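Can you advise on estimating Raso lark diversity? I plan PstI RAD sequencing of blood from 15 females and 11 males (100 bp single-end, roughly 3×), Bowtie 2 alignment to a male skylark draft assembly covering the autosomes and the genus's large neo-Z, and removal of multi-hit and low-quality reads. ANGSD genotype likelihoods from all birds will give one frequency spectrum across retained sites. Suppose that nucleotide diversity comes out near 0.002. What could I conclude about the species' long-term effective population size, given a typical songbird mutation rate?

The usual calculation is Ne = π/(4μ), which gives about 100,000 for a rough mutation rate of 5 × 10⁻⁹ per site per generation. But your π counts any differences between reads aligned to the same position, and 15 of your birds carry a neo-W. Your male reference has no W, so reads from its still-similar regions will map uniquely to the neo-Z and pass your filters. Fixed Z–W differences will then look like heterozygous sites in females, even in a population with no ordinary polymorphism.

This could be a large share of your signal. W copies make up 15 of 52 chromosomes, so each fixed difference contributes about 0.41 to diversity at that site. As a rough illustration, 2% divergence across 10–15% of retained sites adds about 0.001, half your estimate. Low coverage is a lesser concern, since genotype likelihoods accommodate it, but they cannot recognize accurate reads from the wrong chromosome.

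I would therefore expect 0.002 to overstate diversity and Ne substantially, plausibly around twofold. Identify sex-linked scaffolds through excess female heterozygosity, sex differences in depth and synteny, including the formerly autosomal parts of the neo-Z. Recalculate without them and check against the 11 males alone. If autosomal π were 0.001, you would infer roughly 50,000, subject to mutation-rate uncertainty. That would describe a long-term ancestral population, since diversity takes many generations to reflect a recent decline.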